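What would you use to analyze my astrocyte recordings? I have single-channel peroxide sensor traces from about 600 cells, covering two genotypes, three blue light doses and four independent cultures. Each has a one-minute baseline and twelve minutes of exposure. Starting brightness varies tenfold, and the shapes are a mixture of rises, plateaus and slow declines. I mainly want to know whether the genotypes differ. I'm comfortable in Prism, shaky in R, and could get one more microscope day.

I'd use Prism, with culture as the replicate (n = 4), after correcting for bleaching. Under sustained blue light, traces can plateau or fall while peroxide rises, and the highest dose can look lowest.

How much depends on your sensor, so spend the microscope day running a peroxide-insensitive mutant (C199S for HyPerRed) in both genotypes at all three doses, with identical settings.

- Subtract background and calculate F/F0 from each baseline, excluding near-background cells with one fixed cutoff.
- Divide by the mutant's mean F/F0 for the same time, dose and genotype. Values above 1 indicate oxidation, assuming both probes bleach alike.
- Take each cell's corrected mean over the exposure, which accommodates any shape, then the median per culture, genotype and dose.
- Run a two-way ANOVA, matching doses within culture (and genotypes, if prepared together). Report the genotype difference with its confidence interval, plus the interaction.
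- Plot response against starting brightness, since unequal expression could mimic a genotype effect.

Without the mutant, test whether light still brightens or bleaches the sensor after saturating with peroxide, and compare genotypes only within doses.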